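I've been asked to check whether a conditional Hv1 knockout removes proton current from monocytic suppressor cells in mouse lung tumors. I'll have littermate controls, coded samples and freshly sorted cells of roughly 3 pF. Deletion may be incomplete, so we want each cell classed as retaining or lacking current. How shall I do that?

I'll be declaring something absent in specimens where it is slight even when present. Definitions drawn from prominent examples tend to miss such cases. I'm reminded of claudin-23, a junction protein that can run far above its predicted size on blots, probably as an assembly. Trim the membrane to the expected size and it seems missing.

My trimmed membrane would be a requirement for big currents with textbook tail reversal. Normal monocytic cells often give under 100 pA, and leak draws their apparent reversal toward zero. I'd probably score cells that escaped deletion as negative, and overrate the knockout.

So I'll drop both criteria, along with repeated long steps, which these cells seem to dislike. I'll ramp from −60 to +150 mV over two seconds, extrapolate and subtract each sweep's leak from its −60 to −30 mV segment, and read near +145 mV. Starting with controls, I'll identify Hv1 by reversible suppression in acidic baths, then roughly 75% block by 200 µM ClGBI.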